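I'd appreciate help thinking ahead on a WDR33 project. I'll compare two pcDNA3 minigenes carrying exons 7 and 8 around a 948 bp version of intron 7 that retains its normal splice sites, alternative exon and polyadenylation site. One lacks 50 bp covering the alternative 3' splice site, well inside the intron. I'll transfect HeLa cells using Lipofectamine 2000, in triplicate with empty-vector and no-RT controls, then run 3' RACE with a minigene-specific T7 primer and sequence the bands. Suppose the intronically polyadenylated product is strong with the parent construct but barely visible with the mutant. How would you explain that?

I'll start with the nascent transcript, which has three main fates. It can splice exon 7 to exon 8 and use the vector's polyadenylation site, splice to the alternative exon and end at the intronic site, or be cleaved there without splicing. The deletion removes the second route but leaves the polyadenylation site in place. If that site worked independently, I would still expect polyadenylated RNA ending there, now retaining the upstream intron sequence.

Could that RNA be made but missed? It would give a longer RACE product and might be less stable. However, the whole intron is only 948 bp, so the product should amplify with an ordinary extension time, and the T7 primer site is untouched. Decay could contribute, but it would have to remove nearly all of this RNA to explain the result alone. I would look for a longer band or a cryptically spliced one when sequencing.

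Could the deletion instead speed up removal of the whole intron, leaving less substrate for cleavage? The normal splice sites are intact and distant from the deletion, and shortening the intron by about 5% should hardly alter its timing. Losing a competing acceptor may send more RNA to exon 8, but that is part of the expected switch. A separate effect large enough to erase the product is unlikely, and the exon 7 to exon 8 product will show whether the mutant is expressed and spliced normally.

My explanation would be that efficient use of the intronic polyadenylation site depends on splicing to the alternative 3' splice site. Factors bound at that acceptor, such as U2AF and U2 snRNP, cooperate with the cleavage machinery to define a terminal exon. Without it, the site is used poorly and transcripts mostly splice to exon 8. A point mutation of the acceptor AG would pin the effect to the splice site itself.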